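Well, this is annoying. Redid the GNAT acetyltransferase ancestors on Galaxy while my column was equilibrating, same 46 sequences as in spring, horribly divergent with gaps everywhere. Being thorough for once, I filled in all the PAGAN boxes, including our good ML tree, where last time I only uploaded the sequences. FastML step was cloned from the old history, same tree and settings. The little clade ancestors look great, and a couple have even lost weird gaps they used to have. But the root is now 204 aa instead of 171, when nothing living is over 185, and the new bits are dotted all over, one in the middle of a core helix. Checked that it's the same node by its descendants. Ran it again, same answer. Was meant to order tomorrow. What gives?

The extra 33 residues are almost certainly an alignment artefact, most likely from giving PAGAN your tree, so don't order that root. With divergent, gappy sequences, even a correct guide tree can improve PAGAN's younger ancestors while worsening the root. Why is uncertain, but it may split homologous stretches into separate columns, too many of which FastML keeps at the root.

Look at the added columns: staggered blocks occupied by different clades would support this. Check the guide tree's rooting too, since ML trees often come arbitrarily rooted. Then rerun PAGAN with only the tree removed. If the root stays long, reset the other boxes and compare tool versions.

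Cross-check with MAFFT L-INS-i, usually a better choice for such roots, and parsimony indels, keeping your ML tree for FastML. If that gives roughly 171 with the helix intact and closely matches spring's sequence, order spring's root. Otherwise, hold it and order just the new clade ancestors.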